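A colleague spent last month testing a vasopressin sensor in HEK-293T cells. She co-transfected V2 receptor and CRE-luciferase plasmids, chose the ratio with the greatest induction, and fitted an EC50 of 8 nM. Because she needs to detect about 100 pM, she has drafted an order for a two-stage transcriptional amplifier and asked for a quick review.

She should hold the order. Transient co-transfection can make a sensor look over a hundred times less sensitive, probably through uneven plasmid copy numbers, which tuning the ratio leaves in place. She should integrate at least the receptor with a selectable transposon, select for about ten days, and measure the pool's EC50 from 1 pM to 10 µM beside transient cells, using the same reporter. Cloning can wait. The gain is not established across receptors, so she must measure her own. Amplification is justified only if stable cells still miss 100 pM.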